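How can a working inhibitor fail an inhibition assay? Certain molecular tweezers block protein interactions in solution, yet seem ineffective when one protein is used to pull the other down on Sepharose beads. The tweezers stick to the beads, which may deplete them or tether the partner protein there. Any support, by offering enough weak contacts, can become a binding partner that nobody planned for.

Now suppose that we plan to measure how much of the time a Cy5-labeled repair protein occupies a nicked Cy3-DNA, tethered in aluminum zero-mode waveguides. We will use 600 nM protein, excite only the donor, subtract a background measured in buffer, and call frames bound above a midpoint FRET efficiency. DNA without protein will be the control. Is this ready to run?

For beads, read waveguide walls, and for tweezers, read labeled protein. With an RNA-binding protein, sticking in these wells adds a drifting acceptor signal, even under donor-only excitation, and leaves the donor as bright as before. We should suspect that of our repair protein too. It would push unbound frames over the cutoff and exaggerate occupancy. A constant subtraction cannot remove a drift, and our control omits the very thing that sticks.

The tweezer chemist can abandon the beads. We need our wells, so we make two changes. First, add a control with nonbinding DNA and the full 600 nM labeled protein, and look for acceptor excursions over a steady donor. Second, demand that the donor fall. Using corrected acceptor and donor intensities, with donor blinks and bleaching excluded, calculate A × (D − D0)², where D0 is that molecule's unbound donor level. Sticking alone leaves the squared term near zero. Set a separate threshold for each trace, since wells differ in brightness, and proceed once the nonbinding DNA yields essentially no events.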